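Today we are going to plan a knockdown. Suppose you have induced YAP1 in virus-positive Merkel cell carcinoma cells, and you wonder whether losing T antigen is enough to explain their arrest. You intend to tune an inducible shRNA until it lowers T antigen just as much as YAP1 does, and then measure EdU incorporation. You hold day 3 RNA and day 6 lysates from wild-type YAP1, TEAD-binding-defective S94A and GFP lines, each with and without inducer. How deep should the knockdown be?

Everything depends on the baseline from which you take that target. S94A is tempting because it differs by only one residue. Yet in these cells it can push T antigen up.

Try some hypothetical arithmetic. If wild-type leaves half the normal amount and S94A doubles it, their ratio is one quarter. You would aim for 75 percent knockdown to imitate a 50 percent loss. Your cells might then arrest because of a depletion that YAP1 never causes.

So take log2(induced/uninduced) for each line, and subtract the GFP value from the other two. Call the wild-type result W and the mutant result M, and test each two-sided. The fraction your shRNA should leave is 2 raised to the power W, probably around half for RNA. Report M separately. Its rise has been seen in few lines, so let your own samples tell you its size.

Finally, match large T protein on blots, again against GFP. Expect the knockdown to explain only part of YAP1's effect, since restoring large T rescues growth only partially.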